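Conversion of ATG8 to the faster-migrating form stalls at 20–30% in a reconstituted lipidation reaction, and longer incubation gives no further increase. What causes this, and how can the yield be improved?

The likeliest cause is too little usable membrane. Only outer-leaflet PE is accessible, and ATG3 works poorly on flat, well-packed bilayers, so a reaction can stall once the most reactive small vesicles are crowded with ATG8. Try 1 mM fresh lipid containing 30–50% DOPE and 10–20% PI or PS with 5 µM ATG8, using sonicated or 50 nm extruded liposomes. Adding 0.1–0.5 µM ATG12–ATG5–ATG16 (ATG16L1 for human proteins) usually helps considerably, particularly on larger vesicles.

Next, the enzymes or ATP may be giving out. ATG7 and ATG3 both depend on catalytic cysteines that oxidize, and contaminating ATPases can drain the reaction. Use freshly thawed enzymes at about 1 µM each, with 0.5–1 mM DTT or TCEP, 1–2 mM neutralized ATP and a slight excess of magnesium, at pH 7.5–8.

The third possibility is that much of the ATG8 cannot react. It must end in an exposed glycine, so incomplete processing or C-terminal clipping sets a hard ceiling. Check the intact mass, and if necessary express a construct that stops at that glycine. If you processed it with ATG4, remove the protease thoroughly, since carryover reverses lipidation and can also produce a plateau.

To tell these apart, split a stalled reaction five ways and add fresh liposomes, ATG7 plus ATG3, MgATP, ATG8 or buffer, then incubate for another hour. Whichever addition restarts it identifies the limiting component. If only fresh ATG8 gives more product, judged by the amount of lower band, suspect the substrate. Use a 15% gel with 6 M urea if separation is poor. Quantify with Coomassie, because antibodies can recognize the two forms unequally.

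Run controls without ATP and without ATG3 alongside. With LC3B, and possibly other ATG8s, the soluble AMPylated intermediate made by ATG7 can run with the lipidated form, so a stalled band may not all be product. If it appears without ATG3, pellet the liposomes (about 180,000 × g, 30 minutes) and count only the lower band in the pellet as lipidated.

If the yield stays low and you just need the product, float the liposomes through a density gradient to remove free ATG8. Where the native linkage doesn't matter, couple ATG8 bearing a C-terminal cysteine to maleimide lipid instead.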